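Antibodies from three suppliers can all light up the same wrong band on a protein blot. They probably recognise overlapping parts of their target, and so stick to the same bystander. Buying a fourth like them settles little.

Likewise, several fluorescent cargoes, each freed from a tether by biotin, might all suggest that starved cells export proteins slowly. Yet other assays can show normal transport, possibly because only the untethering is slow. In both cases, the witnesses share a weakness.

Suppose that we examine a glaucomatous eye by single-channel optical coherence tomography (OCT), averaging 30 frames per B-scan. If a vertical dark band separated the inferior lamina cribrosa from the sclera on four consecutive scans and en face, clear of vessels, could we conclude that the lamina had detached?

All five views come through one detector, and whatever fools a shared step fools everything built on it. The views are our antibodies, and detection is our tether. It registers only light matching the reference beam's polarization, which birefringent scleral collagen alters. Intact tissue can therefore look dark throughout, and detachment would be overcalled.

Most such gaps are probably real, but this one could be birefringence mimicking disinsertion. Rescan with polarization-diversity detection, locate the band in the conventional-style reconstruction, and inspect that slice with the two channels' intensities summed. Filling in means artifact, while unshadowed persistence supports a defect. Otherwise, report a suspected defect, with birefringence artifact not excluded.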